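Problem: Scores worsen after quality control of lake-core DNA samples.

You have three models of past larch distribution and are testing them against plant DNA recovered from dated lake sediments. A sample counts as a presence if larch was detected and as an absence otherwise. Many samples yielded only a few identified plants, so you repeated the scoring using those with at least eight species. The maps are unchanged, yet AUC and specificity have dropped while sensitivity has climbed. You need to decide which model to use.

Likely cause: The cutoff changed which landscapes are tested. If rich samples, including those without larch, come mostly from predicted-suitable areas, filtering removes many absences that the models easily got right. It also removes presences they missed. Specificity falls and sensitivity rises, even if the remaining absences are more reliable. Evidence for how often this happens is thin, so confirm it in your cores.

Remedy: Use the cutoff to test whether your model ranking is stable, without expecting better discrimination.

1. Set each threshold from modern data and leave it fixed. Enter each sample in all time slices overlapped by its age range. Check that the training data did not draw on these cores.
2. Among samples without larch, compare the fractions of rich and poor samples predicted suitable. A larger fraction among rich samples explains the lost specificity. Repeat for samples with larch to explain the gained sensitivity.
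3. Restore all samples and score them. Raise the minimum one species at a time to about five or ten, stopping if presences or absences become scarce. Record counts and prevalence each time.
4. From true positives a, false positives b, false negatives c and true negatives d, compute sensitivity = a/(a+c), specificity = d/(b+d), precision = a/(a+b), Sørensen = 2a/(2a+b+c) and F2 = 5a/(5a+b+4c). The true skill statistic (TSS) is sensitivity plus specificity minus one.
5. Rank the models within each cutoff, favouring sensitivity, F2 and Sørensen because even a rich sample can miss larch. Across cutoffs, rising prevalence can lift precision, F2 and Sørensen without added skill.
6. Screen for overprediction with modern fit, sediment-based TSS and AUC, and a baseline that puts larch everywhere.

Prefer a model that passes this screen and leads throughout. If the order changes, report that the choice depends on the samples admitted.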